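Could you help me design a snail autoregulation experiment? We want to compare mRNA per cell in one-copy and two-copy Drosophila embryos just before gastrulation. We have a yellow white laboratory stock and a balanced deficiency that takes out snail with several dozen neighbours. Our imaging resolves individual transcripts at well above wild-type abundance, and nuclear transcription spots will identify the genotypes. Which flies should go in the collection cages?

The usual fear is that a saturating signal will make the two groups look alike, but your counting range takes care of that.

My concern is how much you remove in order to lower one gene's dose. An intervention can damage several processes together, while the readout gets assigned to the one you had in mind. Enzymologists meet this when they swap an enzyme's stem for a flexible linker. A badly chosen length lowers activity, possibly through misfolding, and the lost sequence takes the blame although another length works.

For you, the extra process is egg production. A female heterozygous for a multigene deficiency can raise her embryos' snail expression, so that recovery of about half the lost output looks like recovery of all of it. Altered eggs are the probable reason, though no factor has been identified and the balancer could contribute. Imaging more embryos won't help.

Set up three cages together. Put yellow white females with deficiency males in the first, yellow white females with their own males in the second, and deficiency females with yellow white males in the third. Divide the first cage's one-copy mean by the second cage's mean to get R, and report 2R − 1 as your compensation. The evidence for the maternal effect is narrow, so use the third cage to measure it in your stock. Bootstrap embryos for the difference between directions, and if they disagree, publish both and rely on the first.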